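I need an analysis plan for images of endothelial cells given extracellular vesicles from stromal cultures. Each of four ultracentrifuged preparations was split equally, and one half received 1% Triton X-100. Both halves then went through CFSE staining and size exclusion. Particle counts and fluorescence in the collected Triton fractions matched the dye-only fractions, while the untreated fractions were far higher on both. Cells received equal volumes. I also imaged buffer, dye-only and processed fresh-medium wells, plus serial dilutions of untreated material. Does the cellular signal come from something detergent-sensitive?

You can read your Triton wells as an ordinary negative control. That reading becomes unsafe when labeled particles, whether unlysed vesicles or protein aggregates, persist after treatment and elute in the fractions given to cells. Your treated fractions were at dye-only levels for both particles and fluorescence, so that material has been removed. Proceed with the standard comparison.

1. Confirm that all images share the same exposure, gain and laser power, and that cells look similarly healthy across groups.

2. Choose one intensity threshold from the buffer and dye-only images. Apply it throughout, along with a fixed rule for excluding large autofluorescent debris.

3. Measure the area above threshold within cell outlines and divide by the number of cells. Average the fields to obtain one value per condition for each preparation.

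4. Look at the fresh-medium wells to see whether the medium itself contributes signal. Plot the dilutions to confirm that the readout falls as the dose falls.

5. For each preparation, calculate the residual percentage as 100 × (Triton signal − dye-only signal) / (untreated signal − dye-only signal). Keep the equal-volume comparison as it stands, because the two halves began with the same amount of material.

6. Report the mean residual with a 95% confidence interval. Your sample size is the four preparations, regardless of how many cells you imaged.

If the residual is low, as your fraction measurements would predict, conclude that the cellular fluorescence comes from detergent-sensitive particles, consistent with vesicles. Show the fraction measurements beside the images so that readers can see what each group received. If you also want to claim that the spots are inside the cells, inspect optical sections for their position. Nothing here calls for harsher lysis or another purification before you analyze these images.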